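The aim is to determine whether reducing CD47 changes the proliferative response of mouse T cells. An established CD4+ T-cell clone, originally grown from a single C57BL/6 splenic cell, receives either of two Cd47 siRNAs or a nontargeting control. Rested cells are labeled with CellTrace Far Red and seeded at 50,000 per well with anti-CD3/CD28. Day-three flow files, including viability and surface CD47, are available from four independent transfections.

We first considered whether equal cell counts mean equal T-cell counts. They may not when T cells are negatively selected from CD47-deficient spleens. Those spleens hold extra immature NK cells, which evade removal through CD49b, CD11b and B220 and then divide in the stimulated wells. In this experiment, every condition descends from one T-cell clone, and knockdown takes place in culture. There is no source of NK cells, so neither NK staining nor a purity adjustment is needed.

Analysis will proceed conventionally.

1. We will exclude debris, doublets and dead cells, then verify reduced surface CD47 for each siRNA.
2. We will locate the undivided peak and calculate the divided fraction as dye-diluted live cells over all live cells.
3. Technical wells will be averaged, leaving one value per condition per transfection.
4. Each siRNA will be compared with the control by analysis of variance, blocking on transfection and applying Dunnett's correction.

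A consistent change with both siRNAs, at similar viability, will be read as an effect of CD47 knockdown on this clone's proliferation.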